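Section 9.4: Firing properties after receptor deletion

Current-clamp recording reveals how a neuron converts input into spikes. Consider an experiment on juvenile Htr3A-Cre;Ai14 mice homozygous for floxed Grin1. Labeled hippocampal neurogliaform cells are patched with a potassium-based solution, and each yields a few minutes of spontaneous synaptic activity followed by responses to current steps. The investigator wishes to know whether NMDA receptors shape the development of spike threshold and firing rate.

Sort the labeled cells by a calibrated measure of receptor function before comparing their firing. With this driver, only about a quarter lack synaptic NMDA current, another quarter retain a reduced response, and half have NMDA/AMPA ratios above 1. A pooled mean may therefore show half the true effect. Delaying from P6–11 to P16–21 does not help. Penetrance must be established for each cross, since Nkx2.1-Cre produces nearly complete loss from the same allele.

First, build a calibration set in voltage clamp, using mutants and controls matched for age and lineage. Under GABA receptor blockade, record spontaneous excitatory events and the evoked AMPA peak at −70 mV. Block AMPA receptors and record the NMDA peak at +50 mV with an unchanged stimulus. Divide NMDA by AMPA, and confirm some responses with AP5. Examine absolute currents as well, because AMPA responses can double after receptor loss.

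Second, define affected cells as those below the lowest control ratio, which is near 1 in juveniles. This describes function and does not establish genotype.

Third, validate a proxy in those same cells, since current clamp cannot supply the ratio. A spontaneous excitatory event rate above the control maximum, roughly 4 Hz, should identify most affected juvenile cells. Measure it under matching conditions before the current steps. Once used for sorting, event rate cannot also be tested as an outcome.

Fourth, divide the number of affected cells required by their expected fraction. Fifteen will take about thirty recordings. The evidence behind these fractions and thresholds is modest, so substitute your calibration values.

Finally, plot firing properties against the proxy and analyze the classes separately. Keep presumed escapers, remembering that a few will be misclassified, and record unlabeled neurogliaform cells in the same slices. Normal firing in both groups alongside altered firing in affected cells favors a cell-autonomous action. A shift in all three points toward a circuit effect.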